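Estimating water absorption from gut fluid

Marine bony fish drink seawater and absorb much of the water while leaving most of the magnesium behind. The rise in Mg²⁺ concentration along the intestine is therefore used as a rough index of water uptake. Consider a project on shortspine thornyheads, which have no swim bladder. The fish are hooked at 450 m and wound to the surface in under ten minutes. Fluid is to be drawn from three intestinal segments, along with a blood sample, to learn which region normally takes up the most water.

The index works only if the fluid reflects ordinary drinking. During a rapid haul, extra seawater is probably driven into the front of the intestine. Seawater is poorer in Mg²⁺ and richer in NaCl than the resident fluid, so Mg²⁺ then appears to climb toward the rear, and later segments receive credit for water they never absorbed.

The remedy is to measure animals that have recovered. Place most of the catch directly in aerated seawater at habitat temperature, and dissect the rest aboard as a capture-affected comparison. Allow about nine days to several weeks of quiet holding. No minimum is established, so sample on several dates and confirm that concentrations have settled. Withhold food and avoid handling for at least the last four days. Take blood, euthanise, drain each segment separately and remove solids, treating both groups alike.

Calculate the index from recovered fish, whose gut and plasma osmolalities should nearly agree. Consistency among deck samples proves little, because every fish endured the same haul. The approach requires animals that survive ascent, and it cannot rule out a true effect of pressure.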